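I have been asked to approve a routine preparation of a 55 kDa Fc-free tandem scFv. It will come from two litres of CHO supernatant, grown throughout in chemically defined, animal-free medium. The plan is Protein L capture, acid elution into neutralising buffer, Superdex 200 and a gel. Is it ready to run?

Acid damage is the obvious worry, but the fractions are neutralised as they emerge.

I do notice that identity rests on binding plus size, which lets a similarly sized stranger count as product. The amyloid antibody 6E10, for instance, can give an oligomer-sized band in mice lacking human amyloid, possibly by recognising tau.

Such a mistake needs a source of the stranger. With bovine plasma, Protein L can carry over IgG, albumin–product complexes and 50 kDa kappa chains that hide under the monomer peak. There I would use Protein G to trap IgG while the fragment flowed through.

These cultures contain no bovine protein, so that column would have nothing to remove. I'll approve the plan as written: capture, neutralise, separate by size and pool the monomer after the usual gel.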